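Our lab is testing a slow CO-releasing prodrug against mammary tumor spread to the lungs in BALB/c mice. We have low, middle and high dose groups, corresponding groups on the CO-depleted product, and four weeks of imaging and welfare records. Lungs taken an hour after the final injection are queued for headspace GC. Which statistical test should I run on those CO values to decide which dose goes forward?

Base that decision on your imaging and welfare records. GC measures total CO, and the lung's large, variable natural content can swamp what an effective dose adds. A nonsignificant difference wouldn't mean the drug failed to arrive.

First define a worthwhile slowing of growth. Then compare the slope of log signal over time between each dose and its depleted control, using generalized estimating equations clustered by mouse. Choose the lowest well-tolerated dose that meets your threshold and whose slope difference has an entirely negative 95% interval, even if lung CO looks unchanged.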